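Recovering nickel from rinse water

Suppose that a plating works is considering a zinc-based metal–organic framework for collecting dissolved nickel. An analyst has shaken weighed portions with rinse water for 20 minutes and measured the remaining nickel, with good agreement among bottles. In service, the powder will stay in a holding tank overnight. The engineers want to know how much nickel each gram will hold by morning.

A 20-minute test cannot guarantee even a minimum overnight loading, because a solid that transforms in water may shed metal it has already captured. With copper, for instance, ZIF-8 can settle a fifth to a quarter below a repeatable 30-minute uptake, even with sorbent in excess. That behaviour is not seen in every laboratory, and nickel on another framework needs its own measurement.

Follow replicate bottles for 24 hours, sampling every 5 to 15 minutes until 90 minutes, then at 2, 6 and 24 hours. Remove the solid immediately each time. Plot dissolved nickel against time and look for a dip followed by a climb larger than the scatter.

Base the design on the final plateau, where several consecutive readings agree within error. The loading is q = (C₀ − Cₜ)V/m, the fall in concentration multiplied by volume and divided by starting sorbent mass. Any earlier maximum is temporary.

Finally, compare fresh and used powder by diffraction, and weigh and digest the residue to account for nickel and zinc. A changed phase means that the overnight loading describes the transformed solid.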